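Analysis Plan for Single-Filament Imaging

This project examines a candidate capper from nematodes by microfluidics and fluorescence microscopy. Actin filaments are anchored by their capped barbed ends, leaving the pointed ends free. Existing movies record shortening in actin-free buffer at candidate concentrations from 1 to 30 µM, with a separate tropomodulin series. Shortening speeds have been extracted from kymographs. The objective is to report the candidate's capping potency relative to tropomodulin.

We will first record pointed-end growth in 2 µM actin, titrating both proteins from low nanomolar concentrations until their midpoints are bracketed. Shortening movies alone cannot establish potency, because preventing subunit loss can demand around a hundred times more capper than preventing addition.

Growth and shortening speeds will be normalized to their own capper-free controls and fitted separately to r = 1 − A·c/(K + c), with concentration c, maximal inhibition A, and midpoint K. We will report both rankings, calling only the growth midpoint an apparent dissociation constant. Because evidence for this divergence is limited, no conversion factor will be assumed.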